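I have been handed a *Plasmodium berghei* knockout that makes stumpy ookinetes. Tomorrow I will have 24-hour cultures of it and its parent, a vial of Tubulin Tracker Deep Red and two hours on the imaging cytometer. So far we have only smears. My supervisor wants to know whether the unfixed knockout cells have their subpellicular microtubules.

My main concern is getting the dye inside. It enters 4-hour zygotes, but intact ookinetes stay almost blank, so direct staining could make both lines look defective.

After dispersing clumps with a 26-gauge needle, I'll save untreated aliquots. The rest get 250 µg/mL L-α-lysophosphatidylcholine for 2 minutes and a wash. My buffer through staining will be PBS plus 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA.

Everything then gets 1:2000 tracker and Cy3 anti-P25 for 45 minutes at room temperature. I'll resuspend in calcium- and magnesium-free Dulbecco's PBS, filter at 40 µm and gate by P25 and shape alone, allowing for stumpy forms.

This approach has little evidence behind it and hasn't worked uniformly across labs, so I first need to see treated parental cells gain peripheral signal over untreated ones. I expect only some to label. I'll report each line's fraction and compare patterns among labeled cells. Dark knockouts may just have excluded dye, so any defect needs confirmation by electron microscopy.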